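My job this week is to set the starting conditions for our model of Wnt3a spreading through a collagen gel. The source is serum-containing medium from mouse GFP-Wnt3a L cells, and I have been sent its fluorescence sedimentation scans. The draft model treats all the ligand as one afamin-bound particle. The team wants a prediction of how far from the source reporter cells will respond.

First I must learn whether the serum was heated to 56 °C. That treatment curtails afamin complex formation, so my source would be chiefly high-molecular-weight Wnt3a with a depleted 7 S pool. Even untreated serum leaves about half in large forms, making the single-particle draft misleading.

I'll set the pools from this batch's background-subtracted areas near 7 S and from the 9.6 S peak onward. The larger pool stays in the model as apparently active ligand that Wnt-binding proteins can break up. Its movement through collagen is something I still need to measure.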